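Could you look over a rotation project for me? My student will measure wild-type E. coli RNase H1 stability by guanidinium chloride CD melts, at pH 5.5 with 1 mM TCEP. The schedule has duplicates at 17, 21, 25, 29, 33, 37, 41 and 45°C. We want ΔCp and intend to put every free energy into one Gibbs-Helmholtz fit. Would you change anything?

Your analysis can stay as it is. This protein causes trouble below 15°C, where its apparent ΔG reaches a C63-dependent plateau that reduces the fitted ΔCp. Your coldest melt is at 17°C, so none of your data will come from that region.

Have your student extract ΔG in water from each two-state fit, fit those values against temperature in kelvin, and inspect the residuals as usual. Neighboring values near the peak will look alike, as on any stability curve. Use all eight temperatures and report ΔCp with its confidence interval.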